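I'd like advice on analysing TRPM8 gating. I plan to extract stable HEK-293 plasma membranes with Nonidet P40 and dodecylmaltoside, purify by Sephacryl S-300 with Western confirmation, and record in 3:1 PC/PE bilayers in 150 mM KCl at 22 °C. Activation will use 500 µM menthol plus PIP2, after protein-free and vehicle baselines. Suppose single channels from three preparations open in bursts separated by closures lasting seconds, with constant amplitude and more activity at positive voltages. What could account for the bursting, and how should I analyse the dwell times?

Bursts arise when a channel moves quickly between open and short-lived closed states, and occasionally enters a much longer-lived closed state. Constant amplitude suggests that the same pore is reopening, and greater activity at positive voltages fits TRPM8.

Your protein-free baseline does lack everything that copurifies with TRPM8, and size exclusion with a Western doesn't establish purity, so a native HEK channel could be present. To mislead you, though, it would have to dominate three preparations from overexpressing cells, stay quiet in vehicle, and respond to menthol plus PIP2 with the right voltage dependence. That is unlikely. Block by a TRPM8 antagonist such as AMTB would be a simple confirmation.

Long closures could also reflect rundown or PIP2 loss. However, the bilayer lacks the calcium-driven phospholipase C pathway that depletes PIP2 in cells, and you are supplying the lipid. Rundown would progressively lengthen the gaps, so check that open probability is stable over each record. Reversible PIP2 or menthol unbinding could still contribute as part of normal gating.

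I would read the bursting as TRPM8 gating through several closed states, with the gaps representing a slow conformational or ligand-dependent step. Use stationary records with no double openings, and analyse each voltage separately. Idealise by half-amplitude threshold or a hidden Markov method, impose a dead time of about 0.18 divided by the filter frequency, and fit exponential mixtures by maximum likelihood with missed-event correction. Display them as log-binned histograms. Choose a critical closed time that balances misclassification of short and long closures, then report burst duration, openings per burst, within-burst open probability and interburst interval. The number of components gives a minimum number of states. Collect a few hundred long gaps if possible, and interpret their duration only where you are confident of a single channel, since a second would shorten them.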